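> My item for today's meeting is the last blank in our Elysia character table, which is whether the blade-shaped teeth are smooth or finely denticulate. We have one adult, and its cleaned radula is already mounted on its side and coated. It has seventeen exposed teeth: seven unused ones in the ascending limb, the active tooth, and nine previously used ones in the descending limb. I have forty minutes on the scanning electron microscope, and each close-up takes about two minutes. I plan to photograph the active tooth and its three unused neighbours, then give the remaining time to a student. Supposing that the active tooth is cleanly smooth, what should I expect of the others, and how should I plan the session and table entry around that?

A smooth active tooth could mean that this animal makes smooth teeth, but I would see the same thing if feeding had worn away fine denticles. The three unused neighbours test that well, since they have never pierced anything. Coating or debris could bury denticles, although a clean, crisp edge at high magnification would make that unlikely. Orientation is harder to dismiss. The radula lies on its side, so adjacent teeth present almost the same face and could all hide a denticulate margin together.

What if all four are truly smooth? I have been treating them as replicates, but a radula is a production record, and four neighbours represent one short stretch of the animal's life. I know, as background about sacoglossans, that tooth form can change with growth and, in some species, with diet. I don't know that denticulation changes in ours. Still, an animal that makes both kinds could give me exactly the four photographs I anticipate, and nothing in my plan would reveal it.

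The other thirteen teeth could. I was ignoring the descending limb because it is used, but wear only makes smoothness ambiguous. A regular row of denticles on an old tooth would be real evidence, since abrasion is unlikely to create one. The youngest teeth extend the record in the other direction, provided they are fully formed.

So I expect the neighbours to be smooth more likely than not, with less confidence about the distant teeth, and too little to fill a cell unseen. Seventeen close-ups cost thirty-four minutes, against eight for four, and that fits the booking.

I will photograph all seventeen by position, starting with the active and unused teeth, and spend the last six minutes tilting to check the margin of a mature unused one. The student will need another slot. If all agree, I will enter “smooth, one adult”, with the number of readable teeth. Denticles throughout the unused teeth alone will mean “denticulate, probably worn smooth in use”, and any other mixture goes in as “variable within one radula”, with positions.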